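A parasitologist would naturally assume that removing most of an essential enzyme must slow growth. Bloodstream trypanosomes, however, keep multiplying with a small fraction of their mitochondrial ATPase. Their weakness appears when a drug limits delivery of the enzyme's substrate, possibly because the remaining complexes have no reserve.

Pharmacologists meet something similar in US28, a receptor that signals without a ligand. Cutting its amount sharply lowers the signal far less than it lowers the protein, probably because a little receptor nearly saturates the machinery downstream. Only a wide titration reveals the relationship. Both measurements sit on the flat top of a curve, where a large loss barely registers.

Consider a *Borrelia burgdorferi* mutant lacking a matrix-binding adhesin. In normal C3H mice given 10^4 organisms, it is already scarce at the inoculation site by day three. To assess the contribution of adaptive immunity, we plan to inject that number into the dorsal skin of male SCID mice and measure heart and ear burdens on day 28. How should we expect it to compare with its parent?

This design pairs a substantial input with little resistance and a late endpoint, so it too may lie on the flat of a curve. Colonizing ability takes the place of enzyme or receptor, and tissue burden that of growth or signal. Expect the gap to shrink and perhaps vanish, probably because the parent nears a ceiling while the mutant catches up. The apparent rescue would suggest immune evasion, even though a deficit on day three precedes an effective adaptive response.

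Equal burdens at the matched dose would thus be inconclusive. Before committing the main cohort, titrate both strains in SCID mice, beginning with 10^4 and 10^3. That single step down can uncover a gap of tens to hundreds of times, although the evidence is limited and this mutant may need another dose. Choose one that separates the strains and still gives dependable parental infection. Repeat with about ten mice per group and a complemented strain. A defect that remains shows that the adhesin does something besides countering adaptive immunity.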